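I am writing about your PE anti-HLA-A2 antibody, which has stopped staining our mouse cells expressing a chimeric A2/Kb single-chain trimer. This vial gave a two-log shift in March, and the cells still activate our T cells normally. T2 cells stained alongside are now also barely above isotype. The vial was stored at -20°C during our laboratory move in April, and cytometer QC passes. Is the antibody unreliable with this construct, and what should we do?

The likeliest cause is freezing damage to this vial, rather than a problem with your construct. PE conjugates should be kept at 2 to 8°C in the dark, because freezing can denature the fluorophore and aggregate the conjugate. Your March result shows that the clone recognises the trimer, normal T cell activation indicates that it is still displayed, and the loss on T2 cells points to the reagent.

We recommend replacing the vial, as using more is unlikely to restore reliable staining. To confirm the cause:

- Compare old and new vials at the datasheet amount on T2, your transfectants and parental cells, for 30 minutes at 4°C with a viability dye. Recovery with the new vial settles it.
- While waiting, try the old antibody on compatible capture beads alongside a working PE conjugate. A dim signal from this vial alone supports damage, although bright beads do not prove antigen binding.
- If a fresh vial also fails on T2, check the PE detector settings in your experiment template, which can be wrong despite passing QC, and send us the lot numbers and plots.

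If you need data sooner, the same clone in another colour, or unconjugated with a secondary antibody, should work. There is no reason to rederive your cells, but do check any other PE, APC or tandem conjugates frozen during the move.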